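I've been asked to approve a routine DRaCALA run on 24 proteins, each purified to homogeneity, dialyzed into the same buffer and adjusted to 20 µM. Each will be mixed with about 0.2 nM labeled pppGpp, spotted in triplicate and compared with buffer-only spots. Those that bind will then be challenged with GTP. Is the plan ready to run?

Unequal protein amounts would ordinarily trouble me first, but these concentrations are matched.

Reserving the second test for first-round winners makes me pause, because an entry rule can exclude real cases that fit it badly. Maize geneticists can discard the right fertility gene by requiring its mutation in every fertile descendant, when some descendants owe their fertility to new mutations. In pppGpp library screens, selective binders can miss the cutoff, probably because GTP-binding proteins inflate background and plate spread. Adding a complete pass with GTP can uncover them.

That problem depends on other proteins contributing to the spot or to its yardstick. My samples each contain one protein and are judged against buffer, so competitor has no such interference to remove.

The plan is ready. I'll incubate for ten minutes without competitor, spot about 2 µL, compare fractions bound with the blanks, and run GTP competition on the binders afterward.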